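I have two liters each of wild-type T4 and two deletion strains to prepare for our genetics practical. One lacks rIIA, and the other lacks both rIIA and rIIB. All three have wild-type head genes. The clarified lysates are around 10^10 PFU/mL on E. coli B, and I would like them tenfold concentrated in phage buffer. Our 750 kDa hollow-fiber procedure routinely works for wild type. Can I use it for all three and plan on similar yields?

Your deletions are both in rII, and all three strains build a normal head. You can use the established procedure and plan on roughly your usual yield.

A shared process becomes doubtful when mutations change the capsid. In particular, gp24 bypass strains that also lack Hoc can lose infectivity during pumped filtration despite being retained. Those strains should go through size exclusion unless a pilot supports pumping. Your double deletion affects growth in certain hosts, such as lambda lysogens, and leaves gp24 and Hoc in place. It gives no reason for a separate column or a special pilot.

Run each lysate at your normal pressure and flow, exchange into phage buffer, and collect about 200 mL, including the recovery rinse. Clean the system thoroughly between strains, since wild-type carryover would spoil the students' results. Titer the products on E. coli B and record recovery as final titer × final volume divided by starting titer × starting volume. Refrigerate the stocks, and base the class dilutions on their measured titers.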